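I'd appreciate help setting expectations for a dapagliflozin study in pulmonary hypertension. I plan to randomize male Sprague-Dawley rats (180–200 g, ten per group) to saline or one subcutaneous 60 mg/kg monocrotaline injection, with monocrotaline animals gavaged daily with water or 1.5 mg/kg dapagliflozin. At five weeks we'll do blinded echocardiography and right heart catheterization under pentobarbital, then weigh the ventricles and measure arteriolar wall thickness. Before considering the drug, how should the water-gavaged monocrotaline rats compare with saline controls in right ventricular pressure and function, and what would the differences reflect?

After injection, the rat's liver converts monocrotaline into a short-lived pyrrole that injures the next capillary bed downstream, in the lung. Over subsequent weeks, arterioles thicken and the right ventricle hypertrophies, then dilates against the rising resistance.

Monocrotaline can also injure myocardium, but left ventricular weakness would have to raise left atrial pressure by tens of mmHg to explain the expected pulmonary pressures. That is implausible here, where the left ventricle is typically underfilled and its ejection fraction largely preserved.

By week five, the rat may be breathless, eating poorly and vulnerable to pentobarbital, which depresses breathing and cardiac output. Some animals will probably die or reach humane endpoints beforehand. These effects can understate severity, but are unlikely to erase a doubling of pressure. Warming, careful anaesthetic dosing and recording losses are worthwhile.

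Water-gavaged monocrotaline rats should therefore show right ventricular systolic pressures of roughly 50–80 mmHg versus about 25 in controls, with shorter pulmonary acceleration time, right ventricular dilation and reduced tricuspid annular excursion. Arteriolar walls should be thicker, and the ratio of right ventricular to left ventricular plus septal weight roughly 0.5–0.6 versus 0.25. These differences will chiefly reflect precapillary pulmonary vascular disease and the resulting right ventricular pressure overload.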